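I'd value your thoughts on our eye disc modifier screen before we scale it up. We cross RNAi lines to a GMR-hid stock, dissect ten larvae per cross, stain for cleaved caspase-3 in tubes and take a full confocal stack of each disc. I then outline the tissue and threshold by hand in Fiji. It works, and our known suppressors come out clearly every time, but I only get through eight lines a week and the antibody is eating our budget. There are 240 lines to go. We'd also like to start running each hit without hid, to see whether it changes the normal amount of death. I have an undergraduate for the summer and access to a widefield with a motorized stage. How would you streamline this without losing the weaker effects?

I would make adult eye size the primary screen and stain only the hits. The GMR-hid eye records death accumulated over development, so it needs no antibody and may reveal weak modifiers better than a single disc snapshot.

1. Pilot with your known suppressors, including a weak one, and a control RNAi in the same background. Check that the eye has room to get both larger and smaller. If it is nearly ablated, use a weaker hid insertion or try a lower temperature.
2. Have the undergraduate set 30 to 40 crosses a week at matched density and temperature, with controls in every batch. That covers the collection in six to eight weeks of crosses.
3. Freeze 15 to 20 flies of one sex per line, arrange them on their sides on tape, and image them under coded names. Use the motorized widefield at low power with light from above, or a dissecting scope with a camera.
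4. Measure eye area with one Fiji macro or ilastik classifier, normalized to the batch control. Check the outlines, since eye color varies between lines.
5. Retest generously, perhaps the top 15% and any enhancers, with fresh crosses and then an independent RNAi. Repeatability is what separates weak effects from noise.
6. Stain confirmed hits in 20 to 30 µl volumes after titrating the antibody. Widefield with a fixed analysis macro should handle the strong hid signal, but compare it against confocal on a few slides.

For the crosses without hid, I would change the assay. Caspase-3 staining can show hid-induced death well yet miss normal death in eye discs, so even extra discs are unlikely to reveal a reduction. Instead, stain pupal retinas at about 42 hours after puparium formation at 25 °C for Dlg or E-cadherin and count interommatidial cells. Extra cells record failed developmental death, and GMR-p35 makes a good positive control. Check those adults too, since RNAi that damages the eye by itself can masquerade as an enhancer.

If you also want normal larval death, try cleaved Dcp-1 (1:200), which may reveal a band just ahead of the furrow. It doesn't appear in everyone's hands, so pilot it on control discs by confocal. If it's there, score the positive fraction of that anterior region, and use an early driver such as optix-GAL4, since GMR acts behind the furrow.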